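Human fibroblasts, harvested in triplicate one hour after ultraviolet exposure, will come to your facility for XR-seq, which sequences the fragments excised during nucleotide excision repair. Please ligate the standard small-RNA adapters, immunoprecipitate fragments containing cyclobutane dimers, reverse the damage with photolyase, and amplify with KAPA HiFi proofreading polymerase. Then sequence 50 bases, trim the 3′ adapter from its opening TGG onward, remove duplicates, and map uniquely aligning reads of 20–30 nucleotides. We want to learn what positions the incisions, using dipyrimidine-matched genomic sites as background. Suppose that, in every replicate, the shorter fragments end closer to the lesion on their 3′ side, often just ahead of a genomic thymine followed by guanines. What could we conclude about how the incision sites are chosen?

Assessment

A fragment's 3′ end is recorded as the place where the read appears to turn into adapter. Is that necessarily where the nuclease cut? The adapter opens with a thymine and two guanines, and the genomic bases just beyond the short fragments look the same. If those bases were really inside the fragment but were taken for adapter, the read would be shorter, end nearer the lesion, and map just ahead of that motif. One error would produce the whole observation.

Could trimming do it? Yes, if three matching bases suffice. But a 50-base read of a 20–30-base insert contains at least 20 adapter bases, so a trimmer matching the full adapter should find the true junction. Could the molecule already be shortened by then? The PCR primer that binds this adapter normally has its 3′ tip opposite those opening bases. With its body anchored on the adapter, the tip could pair with the same motif a little way inside the insert, looping out the intervening stretch. Proofreading offers little protection, since the tip is correctly paired, and removing a mismatched terminal base could even help imperfect sites prime. The product would carry a shortened insert joined to a complete adapter, so even the raw reads would look normal.

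Do the controls help? Replicates share the adapter and primer, dipyrimidine matching addresses lesion composition, and duplicate removal keeps a truncated copy as a distinct fragment. What about exonuclease nibbling or ligation bias? Both can alter the recovered ends, but neither readily explains why the missing bases should resemble this particular adapter. A real nuclease preference remains possible, though it requires that coincidence.

This pattern alone would therefore support no conclusion about sequence-directed incision, and I think artificial shortening is the likelier reading. Before interpreting it, I would split one sample and prepare half with a 3′ adapter that opens differently, using a matching primer. A motif that follows the adapter is an artifact, while one that persists deserves a biological explanation.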